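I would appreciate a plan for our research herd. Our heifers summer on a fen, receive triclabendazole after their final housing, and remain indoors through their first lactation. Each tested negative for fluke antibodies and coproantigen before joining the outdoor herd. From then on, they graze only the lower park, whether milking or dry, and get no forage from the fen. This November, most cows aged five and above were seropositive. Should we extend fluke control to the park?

Yes, extend control to the lower park and the cows that use it. Your results support the straightforward interpretation.

The fen would complicate matters if the heifers had left it untreated. A small residue of flukes can apparently keep many such animals positive well into adulthood, and you would need antibody levels, dung results and a negative cohort to distinguish that from fresh infection. Your animals, however, were negative on both tests after treatment and a long spell indoors. Their present antibodies developed afterwards, when the park was their only grazing. Another season of investigation is unnecessary.

Start by walking the park for seepage, ditch edges and poached ground around troughs, then fence or drain the likely snail habitat. Do this even if you find no snails, since they are easily missed. Have your vet choose a flukicide and timing permitted for dairy cows, observing milk withdrawal requirements. Keep the heifer programme as it is. Finally, sample bulk milk at regular intervals and judge progress by the trend over successive seasons.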